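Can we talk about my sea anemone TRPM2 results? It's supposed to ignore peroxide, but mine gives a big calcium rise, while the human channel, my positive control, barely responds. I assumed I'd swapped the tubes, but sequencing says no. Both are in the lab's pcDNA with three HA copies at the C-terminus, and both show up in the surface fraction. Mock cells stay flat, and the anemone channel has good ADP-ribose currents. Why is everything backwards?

The C-terminal triple HA tag most likely explains both results, because it adjoins the NUDT9H domain, which does different jobs in the two species. Human TRPM2 needs that domain for gating, so disturbing it can nearly abolish the response. The Nematostella channel opens through its N-terminal ADP-ribose site and appears to use NUDT9H to destroy ADP-ribose. Impair that enzyme, and peroxide can raise ADP-ribose enough to open the channel. Surface expression and anemone currents would both look fine.

I'd work through it in this order:

1. Restore the native stop codon in both constructs, and also make versions with a stop immediately after the first HA copy. Sequence the whole plasmids, since a NUDT9H mutation could mimic the tag effect.
2. Compare triple-HA, single-HA, untagged and mock cells on the same day with 0.1 to 1 mM fresh peroxide, plus your usual dose. I expect the untagged human channel to respond and the untagged anemone channel to go quiet.
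3. If the human channel stays weak, patch with 300 µM ADP-ribose and about 1 µM free calcium inside. Good currents suggest marginal stimulation, so repeat the imaging at 37 °C.
4. If the untagged anemone channel still responds, reduce the DNA and test whether a PARP inhibitor abolishes the rise, which would implicate ADP-ribose.

Shortening to one HA largely restores the human response and reduces the anemone one, but may not fully normalize either, so use untagged channels for function. For surface blots, try the single-HA versions. If the bands are faint, load more protein rather than adding repeats.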